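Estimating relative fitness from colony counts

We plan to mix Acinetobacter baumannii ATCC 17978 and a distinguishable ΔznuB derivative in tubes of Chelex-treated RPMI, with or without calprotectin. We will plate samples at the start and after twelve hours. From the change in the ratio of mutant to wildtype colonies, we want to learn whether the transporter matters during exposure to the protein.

A hasty reading would take an unchanged ratio to mean that ZnuB is dispensable. Each population multiplies by 2 raised to its net doublings, so:

log₂(final ratio/initial ratio) = mutant doublings − wildtype doublings.

Equally poor growth therefore gives zero. In separate cultures, this medium hides the defect when manganese and zinc are both scarce, and adding manganese reveals it. Labs' results differ, and mixed cultures are unproven, so check that manganese drives this value negative under calprotectin and that 25 µM zinc returns it toward zero. Start the main tubes with 25 µM manganese and no added zinc.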